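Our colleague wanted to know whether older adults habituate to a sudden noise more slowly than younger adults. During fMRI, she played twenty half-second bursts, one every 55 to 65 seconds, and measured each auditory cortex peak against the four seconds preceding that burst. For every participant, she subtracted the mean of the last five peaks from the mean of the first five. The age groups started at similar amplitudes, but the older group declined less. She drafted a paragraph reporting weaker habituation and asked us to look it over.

Start by comparing the gap between stimuli with the duration of one complete BOLD response. A brief sound produces a peak at about five seconds, then a dip below baseline that has usually cleared by about thirty.

That dip causes trouble when stimuli come in quick succession. Successive dips pile up and depress the later signal while largely sparing the first peak, so a group with shallower dips seems to habituate less. In such a design, we would ask her to measure the undershoot after each block and match the groups on it.

Her bursts, however, were about a minute apart. Each response had finished before the next baseline was taken, so the twentieth peak was as free of overlap as the first. Her subtraction is appropriate, and no undershoot adjustment is needed.

She should go ahead and compare the difference scores with Welch's t-test, giving the group difference and its confidence interval alongside the starting amplitudes. If the interval excludes zero, her description of weaker BOLD habituation can stand.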